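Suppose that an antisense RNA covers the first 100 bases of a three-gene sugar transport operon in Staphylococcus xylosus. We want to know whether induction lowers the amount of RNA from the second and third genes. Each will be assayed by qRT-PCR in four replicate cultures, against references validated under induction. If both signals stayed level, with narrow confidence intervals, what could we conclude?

A shifting reference might conceal a fall, but these references are validated for the conditions.

More striking is that two agreeing assays both sit downstream of the target. Tests with one weakness can echo each other, as when several antibodies mark the same wrong protein, probably through a shared cross-reaction. Antisense can deplete its own site yet spare later RNA, possibly after cleavage, making successful silencing look like failure. Laboratories disagree on this, so claims about the first gene should be checked with an amplicon crossing the antisense boundary.

That mistake, though, requires using the later genes as stand-ins for the first. Our question concerns their own RNA, which we measure directly, and its survival would be the very answer we seek. We can accept the ordinary reading, that induction did not appreciably lower RNA from either gene at the time sampled.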